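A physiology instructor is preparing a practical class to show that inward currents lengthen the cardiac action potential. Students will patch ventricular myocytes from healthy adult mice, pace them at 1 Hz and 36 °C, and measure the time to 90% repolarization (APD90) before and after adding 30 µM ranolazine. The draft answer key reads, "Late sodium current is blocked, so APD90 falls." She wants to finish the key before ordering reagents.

**1. What should she change first?**

She should reverse the ranolazine answer and order eleclazine to demonstrate shortening. Under these conditions, expect 30 µM ranolazine to lengthen APD90 even though it inhibits late sodium current. The more selective eleclazine, at 10 µM, shortens APD90 even in healthy cells, suggesting that their small late current helps set its duration.

**2. Mice have almost no IKr, so how can ranolazine delay repolarization?**

IKr is only its best-known additional target, and ruling it out leaves others open. Block of different potassium currents could outweigh the loss of inward current, although the mechanism has not been identified.

**3. How should she check the revised exercise?**

The evidence is limited to few cells and one concentration of each drug, so she should rehearse with separate cells for ranolazine, eleclazine and time-matched vehicle. For each cell, she calculates 100 × (treated APD90 − baseline APD90)/baseline APD90. She should expect positive values with ranolazine and negative values with eleclazine, beyond any drift in vehicle.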